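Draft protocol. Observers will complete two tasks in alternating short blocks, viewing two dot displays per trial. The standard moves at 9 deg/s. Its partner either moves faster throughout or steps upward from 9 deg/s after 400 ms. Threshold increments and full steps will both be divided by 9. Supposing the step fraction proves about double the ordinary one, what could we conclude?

Comments. Fatigue should affect the tasks equally, since the blocks alternate.

A change within a stimulus overstates the threshold if the alternatives can be separated by some smaller difference. A step centred on the standard does this, because it ends only half a step away, and can create a twofold deficit on paper. Yours begins at the standard, however, so the full step equals the difference between end speeds. A reliable doubling would reflect poorer performance with these stepping displays, whatever its mechanism. Proceed as drafted:

1. Fit accuracy against the full step and the ordinary increment.
2. Read both at 75% correct and divide by 9.
3. Report their within-observer ratio with its confidence interval.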